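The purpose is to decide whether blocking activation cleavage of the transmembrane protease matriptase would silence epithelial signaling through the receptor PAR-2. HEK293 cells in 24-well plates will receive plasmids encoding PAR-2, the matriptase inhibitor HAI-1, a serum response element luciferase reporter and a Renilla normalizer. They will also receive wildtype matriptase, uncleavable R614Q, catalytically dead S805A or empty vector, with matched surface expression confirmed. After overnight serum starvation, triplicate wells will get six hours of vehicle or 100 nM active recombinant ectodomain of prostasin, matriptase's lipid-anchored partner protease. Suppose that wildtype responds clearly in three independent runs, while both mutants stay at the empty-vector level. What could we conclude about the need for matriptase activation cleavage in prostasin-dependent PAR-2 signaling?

Silent mutants could simply have failed to reach the membrane, but your matched surface expression excludes that. Prostasin or a contaminant might stimulate the reporter directly, but that would also happen with empty vector and S805A. A response confined to wildtype would therefore point to added prostasin cleaving matriptase at arginine 614, with activated matriptase then driving the signal.

Does R614Q's silence mean that uncleaved matriptase cannot support signaling, though? Unlike most protease precursors, matriptase zymogen has appreciable catalytic activity, and it can promote activation of prostasin. R614Q retains that capacity, whereas S805A does not. By supplying prostasin already active, you bypass a step at which the two mutants could differ. You also remove its lipid anchor. In epithelia, both proteins are confined to a membrane, where high local concentration and alignment can favor a productive complex that 100 nM soluble ectodomain may never form. Your assay could thus give exactly the predicted pattern even if uncleaved matriptase signals well alongside anchored prostasin.

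HAI-1 might further suppress a weak response, since it inhibits both proteases. It is a normal epithelial component, however, and the wildtype response would show that it has not shut the system down, so I would leave it in. The form of prostasin is the more serious concern, because a blocker of activation cleavage could leave both the zymogen and its anchored partner working.

You could conclude that cleavage is needed for a detectable response to soluble active prostasin in these cells. I am confident that this would not establish that blocking cleavage silences epithelial signaling, and I think the risk of persistent signaling is substantial. Before deciding, repeat the same four-way comparison with coexpressed full-length, anchored prostasin replacing the ectodomain. If R614Q then signals above S805A and empty vector, cleavage is dispensable in that setting, and matriptase's catalytic activity, including the zymogen's, becomes the better target.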